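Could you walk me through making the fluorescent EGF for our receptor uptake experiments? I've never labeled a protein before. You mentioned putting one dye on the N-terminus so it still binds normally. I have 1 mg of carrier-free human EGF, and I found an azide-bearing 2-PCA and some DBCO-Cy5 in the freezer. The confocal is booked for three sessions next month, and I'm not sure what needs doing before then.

I'd change reagents, because 2-PCA attachment reverses, especially at 37 °C, and released dye could confuse your uptake images. It can also attach away from the N-terminus on some proteins, so you'd need mass spectrometry to check both site and stability on EGF. The easiest route is buying fluorescent EGF. To make it with one permanent N-terminal dye, order carrier-free mouse EGF and Alexa Fluor 647 NHS ester. Mouse EGF binds the human receptor and has no lysines, leaving only one amine to label.

Dissolve 100 µg in 50 µL of 0.1 M sodium bicarbonate, pH 8.3, avoiding Tris, which consumes the dye. Add 100 µg of dye (about five equivalents) freshly dissolved in 5 µL of dry DMSO. Leave it for two hours in the dark at room temperature. Separate on Sephadex G-25 in PBS, collecting the first blue band. Measure absorbance at 280 and 650 nm and use the supplier's formula, aiming for nearly one dye per protein. Then add 0.1% BSA and freeze single-use aliquots at −80 °C.

To use your human EGF instead, try two to three equivalents in phosphate at pH 6.5. This favors the N-terminus over its two lysines, although a single product requires HPLC.

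Order now and test two weeks before imaging. Give serum-starved cells 20 to 100 ng/mL for 15 minutes at 37 °C. You should see bright intracellular spots that are absent when you include 100-fold excess unlabeled EGF.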